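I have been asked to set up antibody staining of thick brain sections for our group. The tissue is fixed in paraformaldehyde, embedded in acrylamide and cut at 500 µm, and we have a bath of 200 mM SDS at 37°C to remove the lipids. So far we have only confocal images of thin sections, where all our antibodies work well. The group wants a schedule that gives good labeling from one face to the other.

My first instinct is to wait until the sections are transparent, but that says little about what an antibody can still bind. Under these conditions, labeling is best after one to two days in SDS and reaches less deeply by three, probably because epitopes are damaged. DAPI and the surface can still look normal, so I need a depth profile for each antibody.

I will clear sections from three animals for one, two or three days and wash them alike. Staining for just 18–24 hours will expose differences in penetration. Then I will image the full thickness with identical settings, segment each plane, and subtract the mean intensity outside the mask from the mean inside it.

The number to compare is the depth where that signal falls to half its maximum. I must also compare brightness, because tissue that has lost epitopes consumes less antibody and can seem better penetrated.

Results differ between labs, so I will confirm that our chosen time gives labeling through the center after a full three-day stain.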